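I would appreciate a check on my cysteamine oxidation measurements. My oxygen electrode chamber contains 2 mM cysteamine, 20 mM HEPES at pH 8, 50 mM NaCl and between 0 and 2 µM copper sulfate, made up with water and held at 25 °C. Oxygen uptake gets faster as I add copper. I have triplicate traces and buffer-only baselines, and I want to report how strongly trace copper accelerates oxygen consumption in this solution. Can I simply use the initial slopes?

A rushed calculation would credit copper with electrode drift and background oxidation, but your controls cover both, so initial slopes will work.

Solvent choice needs extra thought when cysteamine is oxidized by ferrous mouse cysteamine dioxygenase. Concentrated glycerol activates that enzyme severalfold, apparently by changing how the substrate binds its iron, so plain buffer understates what it can do. Your chamber contains no enzyme. You have no reason to add glycerol, and can proceed normally.

1. Calibrate the electrode with air-saturated buffer at 25 °C and a zero-oxygen standard.
2. Fit the early linear portion of each trace, excluding the mixing disturbance.
3. Subtract the buffer-only drift.
4. Subtract the drift-corrected rate for cysteamine without added copper.
5. Plot the remaining rate against added copper, showing the replicates, and fit a line over whatever range is linear.

Report that slope with its uncertainty and the solution conditions. Label it as oxygen consumption, because converting it to cysteamine loss would require the reaction stoichiometry or a separate thiol assay.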